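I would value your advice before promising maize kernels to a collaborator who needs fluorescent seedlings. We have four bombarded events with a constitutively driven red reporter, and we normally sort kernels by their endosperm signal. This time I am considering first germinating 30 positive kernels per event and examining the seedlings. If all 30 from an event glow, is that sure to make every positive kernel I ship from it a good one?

No. A perfect 30 puts that event's failure rate below about 10% at 95% confidence, which leaves room for some dark seedlings.

The check is still worth its week. Without it, you could ship an event that glows in the kernel and never in the seedling. That occasionally happens in bombarded emmer wheat with mostly multicopy GFP inserts, for reasons still unknown, and a 3:1 endosperm ratio does not guarantee that the tissues agree. Whether your maize does the same is open, so measure it.

For each of the four events, germinate your 30 positive kernels beside some negative ones and wild-type controls. Score all the seedlings at the same age and settings, and keep the tallies separate.

Replace any event whose positive kernels give mostly dark seedlings. If only a few are dark, your collaborator must select on seedlings. If none is dark, ship endosperm-sorted kernels from that event, include spares, and ask for spot checks after germination.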